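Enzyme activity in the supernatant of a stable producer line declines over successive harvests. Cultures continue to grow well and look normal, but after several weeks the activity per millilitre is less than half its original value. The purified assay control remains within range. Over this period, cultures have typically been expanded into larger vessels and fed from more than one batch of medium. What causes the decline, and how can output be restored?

The likeliest cause is that low-producing cells are taking over, through transgene silencing or loss. They often grow faster, so the culture looks healthy as output falls. The usual remedy is to thaw an early vial and maintain selection, but the vessels and medium also need checking.

Compare early and current cells side by side in the original vessel, each in the current medium and a known good or different lot. Add current cells in the larger vessel. Match seeding density, collect at 48 hours and calculate activity per viable cell per day. Measure enzyme protein by ELISA or blot too.

If only the early cells produce well, the line has drifted. Bank plenty of early vials and restart from one every four to six weeks, or sooner if output starts falling. Without early stock, reselect, clone by limiting dilution and screen for activity, since drug resistance doesn't guarantee expression. Sodium butyrate at 1 to 2 mM may boost a final harvest, but the lasting fallback is to remake the line.

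If output falls only in the larger vessel, suspect dilution or poor gas exchange. Normal output per cell means you need to restore the original ratio of cells to medium and the harvest interval. Otherwise, check aeration and pH. Use about 0.2 mL/cm² for adherent cells, or fill shake flasks to no more than a third. Several small vessels will keep you going meanwhile.

If output follows the medium, change lots, check the supplements and reserve a batch that works. Normal enzyme protein with low activity points to a missing cofactor, inhibition or instability, which a purified control in buffer won't reveal. Spike that control into spent medium and assay immediately and after a day at 37°C. Immediate loss calls for buffer exchange before assay, while gradual loss calls for shorter collections and prompt chilling.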